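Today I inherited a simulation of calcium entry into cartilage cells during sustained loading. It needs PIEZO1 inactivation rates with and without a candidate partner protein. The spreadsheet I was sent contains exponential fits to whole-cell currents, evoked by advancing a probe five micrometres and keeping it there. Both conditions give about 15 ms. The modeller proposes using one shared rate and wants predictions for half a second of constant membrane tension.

Taking 1/τ as the inactivation rate would assume that the recorded cells felt a constant stimulus. They were free to relax under the probe, so those fits probably blend inactivation with deactivation. The partner could greatly increase sustained calcium entry while leaving τ almost untouched.

Before sharing a parameter, I will measure both conditions by pressure clamp. That means cell-attached patches, a high-potassium bath, −60 mV, and 500 ms steps rising by 5 mmHg to −80 mmHg, each after one second at +5 mmHg. Fitting I/Imax = 1/(1 + exp((P50 − P)/k)) against suction magnitude will identify three nearly saturating pressures, where I will compare peak-to-end current ratios.

Even a patch adapts, so the model must also reproduce availability. This is the −60 mmHg peak straight after 500 ms at −20 mmHg, divided by the unconditioned peak. One rate is defensible only if decay and availability both agree, and I will label it as stretch-derived.

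The evidence across labs is uneven, so I will poke and stretch a known inactivation mutant to test this reasoning here.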